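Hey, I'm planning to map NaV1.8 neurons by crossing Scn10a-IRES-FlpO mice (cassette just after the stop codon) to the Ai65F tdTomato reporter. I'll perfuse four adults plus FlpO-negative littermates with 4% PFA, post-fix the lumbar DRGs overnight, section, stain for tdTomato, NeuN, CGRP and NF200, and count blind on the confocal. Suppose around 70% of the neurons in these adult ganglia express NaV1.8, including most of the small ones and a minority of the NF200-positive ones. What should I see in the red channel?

You should see bright tdTomato in roughly 70% of NeuN-positive neurons, filling their cell bodies and axons. That will include most small neurons, both CGRP-positive and CGRP-negative, and a minority of the NF200-positive ones. Most large neurons and the satellite glia should be dark, and the FlpO-negative littermates should show little beyond background.

The main thing that could shift this is that Ai65F records a cell's history. Once FlpO removes the stop cassette, the neuron stays red, even if it expressed Scn10a only briefly during development. To change your map substantially, though, a large population would have to switch the gene on and later off. NaV1.8 generally persists in the neurons that acquire it, and with 70% already positive, there is limited room for extras. Inefficient recombination would push the count down, but FlpO driven from this strongly expressed locus has weeks to act before adulthood.

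The straightforward expectation holds, so look for about seven in ten neurons to be red, perhaps slightly more, concentrated among the small cells.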